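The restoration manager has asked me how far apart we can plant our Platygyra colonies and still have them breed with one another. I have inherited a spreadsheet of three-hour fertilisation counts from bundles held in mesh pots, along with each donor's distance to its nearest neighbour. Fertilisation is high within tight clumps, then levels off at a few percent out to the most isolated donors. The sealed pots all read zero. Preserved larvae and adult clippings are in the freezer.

A quick curve fit would treat that flat tail as long-distance mating, and I could end up recommending gaps across which no mating occurs. These corals can self, and every pot held the donor's sperm, so the entire tail could be selfing. The sealed zeros do not exclude it. Selfing may emerge hours after the usual count, although support for that is limited. I will add a six-hour reading next spawning to check.

Before fitting anything, I need the frozen larvae and adults genotyped at several hundred SNPs, starting with the isolated donors. I will assign paternity with each mother among the candidate fathers, allowing for typing errors and unsampled colonies. Non-maternal alleles indicate outcrossing, whereas selfed larvae have only maternal alleles and about half her heterozygosity.

For each pot, I will multiply fertilisation by the outcrossed share and fit that against distance. Where none of n larvae is outcrossed, the share could still reach roughly 3/n, or more given few mothers. Meanwhile, I will label the tail an upper bound and advise planting different genotypes in tight clumps.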